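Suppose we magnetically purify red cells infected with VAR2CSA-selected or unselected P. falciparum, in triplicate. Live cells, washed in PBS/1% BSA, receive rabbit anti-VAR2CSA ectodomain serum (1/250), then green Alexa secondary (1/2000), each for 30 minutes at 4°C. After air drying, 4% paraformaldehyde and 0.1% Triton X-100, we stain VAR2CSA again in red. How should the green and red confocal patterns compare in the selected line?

Green should form a dotted rim around the infected red cell, while red should overlap that rim and also reveal VAR2CSA inside the cell. The merged image should show a doubly labelled surface with red-only internal patches.

The first antibodies reach only the exposed ectodomain, which is clustered on knobs. Drying, fixation and Triton then open the cell, giving the second stain access to protein in the parasite and in transit through Maurer's clefts. Surface red may be uneven, since some epitopes are already occupied and the red secondary can also bind the first rabbit antibody.

Could antibody leak in during live staining and make internal protein green? That would require a ruptured membrane, because the parasite's permeability pathways pass small solutes and exclude 150 kDa IgG. Magnetic purification and an hour in cold PBS/BSA are gentle, and an occasional broken cell would stand out by its internal green staining. The green rim can therefore be read as surface VAR2CSA, and it should be largely absent from unselected cells.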